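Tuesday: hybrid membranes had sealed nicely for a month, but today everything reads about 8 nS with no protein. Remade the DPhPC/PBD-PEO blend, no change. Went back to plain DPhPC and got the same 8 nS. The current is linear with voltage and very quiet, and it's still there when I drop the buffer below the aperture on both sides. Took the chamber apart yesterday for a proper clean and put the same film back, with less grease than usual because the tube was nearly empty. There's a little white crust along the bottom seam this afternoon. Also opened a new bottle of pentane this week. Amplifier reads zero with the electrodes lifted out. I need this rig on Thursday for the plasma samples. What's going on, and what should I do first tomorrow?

Buffer is almost certainly creeping around the film through the under-greased bottom seam. The 8 nS persists with the aperture out of the liquid, so it bypasses the membrane, and the crust is probably dried salt marking the path. That also clears the blend and the new pentane, while the zero reading with the electrodes out clears the amplifier.

First thing tomorrow, get fresh grease, borrowing some if necessary, and take the chamber apart. Remove the old grease, rinse all the salt off with deionised water, including the screw holes and holder, and dry everything completely. If the film is creased or torn, replace it. Then apply a thin, unbroken ring of grease on both sides, well clear of the aperture, and tighten evenly.

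Before adding lipid, fill both sides to just below the aperture and apply 100 mV. The present leak gives 800 pA, and you want no more than a picoamp or two, both immediately and after 30 minutes, because creep takes time. If it still leaks, fit a new film and inspect the mating faces for scratches or cracks, then switch chambers if needed.

Once it passes, fold plain DPhPC, then the hybrid, and prepare a spare film. That should leave the rig ready for Thursday's plasma samples.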